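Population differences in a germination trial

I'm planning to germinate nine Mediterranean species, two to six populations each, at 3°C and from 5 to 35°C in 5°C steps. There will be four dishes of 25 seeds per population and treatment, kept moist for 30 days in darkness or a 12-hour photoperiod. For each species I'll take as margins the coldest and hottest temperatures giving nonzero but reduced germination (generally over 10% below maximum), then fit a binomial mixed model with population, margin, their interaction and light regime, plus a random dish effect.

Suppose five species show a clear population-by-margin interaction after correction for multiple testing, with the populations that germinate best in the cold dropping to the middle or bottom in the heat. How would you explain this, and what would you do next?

In those five species, populations differ in their thermal germination responses: those that do relatively well in the cold are not the best in the heat. This fits germination windows shifted towards cooler or warmer conditions, possibly through adaptation to local climate or the environment in which the seed matured.

A simple difference in seed viability would make a good lot better at both ends, so it would not reorder the populations. The model also allows for light regime and dish variation, and the interactions survive correction for multiple testing.

Could the choice of margins have produced the pattern? That would require populations to be compared at different temperatures, or margins to be picked for the rank changes they gave. Here one rule sets the margins for each species, and all its populations face the same two temperatures. Requiring reduced but nonzero germination also avoids the conditions where all succeed or all fail. A neighbouring temperature might change the size of the interaction, but the reordering at the tested temperatures is real.

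Next, I would fit each population's full temperature curve from the data already collected, to see whether the window shifts or changes width, and relate its limits to the source site's temperatures during the germination season. I would then repeat the trial with seed produced in a common garden to separate inherited from maternal effects, and use reciprocal sowings to test whether the differences improve establishment at home.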